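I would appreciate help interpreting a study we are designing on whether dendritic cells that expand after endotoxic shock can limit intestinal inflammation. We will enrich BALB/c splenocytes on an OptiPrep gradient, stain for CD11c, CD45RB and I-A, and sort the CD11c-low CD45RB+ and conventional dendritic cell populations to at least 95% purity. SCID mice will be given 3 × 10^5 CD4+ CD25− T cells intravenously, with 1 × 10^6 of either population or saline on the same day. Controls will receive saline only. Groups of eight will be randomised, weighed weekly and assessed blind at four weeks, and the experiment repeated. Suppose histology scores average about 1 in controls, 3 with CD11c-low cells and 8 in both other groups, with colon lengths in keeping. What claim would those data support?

Those data would support the claim that CD11c-low CD45RB+ cells from post-shock mice substantially limit the development of T cell transfer colitis, whereas the same number of conventional dendritic cells does not. A score of 3 against 8, with healthy controls at 1, is strong but incomplete protection, supported by colon length, blinding and repetition.

I did wonder about regulatory T cells carried through the sort, since they can expand in SCID mice. However, 95% purity allows at most 50,000 contaminants of all kinds. Even if these resembled ordinary splenocytes, only roughly one or two thousand would be regulatory T cells, against 300,000 pathogenic cells. Reliable protection usually takes tens of thousands or more. Your gates also work against them, because mouse T cells essentially lack I-A and regulatory T cells are mostly CD45RB-low. Contamination is therefore an implausible explanation for so large an effect.

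Because the cells are given on the same day as the T cells, describe the result as protection against colitis induction, assessed at four weeks.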